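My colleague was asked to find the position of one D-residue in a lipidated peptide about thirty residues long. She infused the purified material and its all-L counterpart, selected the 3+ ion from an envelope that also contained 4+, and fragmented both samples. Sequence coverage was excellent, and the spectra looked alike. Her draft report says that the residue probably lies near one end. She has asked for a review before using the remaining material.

The conclusion is premature, and the most useful change is to isolate 4+. The lower charge seems sensible because less mobile protons might preserve stereochemical differences. However, a 3+ precursor can fragment thoroughly and conceal a central D-residue that 4+ reveals. Excellent coverage does not show that the precursor is suitable. Nobody knows the mechanism, and the evidence rests on standards of one peptide on one instrument. If her peptide differs much from a lipidated 31-mer, she should compare charges with a known central epimer first. Without one, the higher abundant charge is only a starting guess.

I recommend repeating the work as follows.

1. Fragment 4+ by higher-energy collisional dissociation at 20% normalised collision energy. Adjust within 15–30% for the greatest difference from the reference, which need not coincide with the greatest signal. Expect the contrast to fade near 40%.

2. Record about twenty spectra of each material under identical conditions, including an independent repeat of the reference.

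3. Match b and y ions within 10 ppm, keeping their charges separate. Divide each intensity by the total for all matched fragments in that spectrum.

4. For every doubly charged y ion, subtract the mean normalised reference intensity from the sample's, and apply a t-test using the replicates. The b ions and triply charged y ions are much less useful. Reference against reference should give nearly zero.

5. Plot the differences by position and find the strongest significant increase. For y(n) in a chain of N residues, the candidates are N − n and the residue before it. Report a window of about three residues, then confirm with a synthetic epimer if possible.

If the profile stays flat, she should report the position as unresolved. A site near a terminus could explain that outcome, but so could dilution with all-L peptide or a sequence that does not respond.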